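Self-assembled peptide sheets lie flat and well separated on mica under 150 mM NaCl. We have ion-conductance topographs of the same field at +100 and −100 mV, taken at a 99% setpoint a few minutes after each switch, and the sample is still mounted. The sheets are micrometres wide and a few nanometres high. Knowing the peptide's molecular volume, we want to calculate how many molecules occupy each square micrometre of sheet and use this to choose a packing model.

For a compact sheet of thickness t and molecular volume v, the number per unit area is n = t/v. Any fractional error in t therefore passes straight into n.

The instrument records where the pipette stops, at a standoff d that depends on effective surface charge σ and bias V. Subtracting the position over mica from that over the sheet gives

h(V) = t + d(σ_sheet, V) − d(σ_mica, V).

Reversing the bias roughly mirrors the dependence on charge. We can thus write d(σ, −100) ≈ E(σ) + O(σ) and d(σ, +100) ≈ E(σ) − O(σ), with E even and O odd in σ. The mean height is then

t + E(σ_sheet) − E(σ_mica).

E peaks near zero charge and falls on both sides, so averaging leaves an error that can rival t itself. Subtraction instead removes t and E, leaving

Δh = h(−100) − h(+100) ≈ 2[O(σ_sheet) − O(σ_mica)].

Because O is almost linear, Δh measures charge contrast. Recovering t takes these steps.

1. Level, align and subtract the images, and read Δh between the histogram peaks.
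2. Calculate σ_sheet − σ_mica ≈ 5.8 Δh, in mC/m² for Δh in nm. This holds at the stated settings for inner radii of 10–50 nm.
3. Compute d(σ, V) over ±50 mC/m² from axisymmetric Poisson–Nernst–Planck approach curves. Use the actual pipette geometry, a wall charge of typically −25 mC/m², and a surface mesh finer than the Debye length.
4. Take repeated approach curves over mica, alternating biases quickly. Match the standoff difference to the model to fix σ_mica, and hence σ_sheet.
5. Calculate t = h(V) − d(σ_sheet, V) + d(σ_mica, V), then n. Report both raw heights too.

This correction is an estimate supported only by limited work on lipids, and its two polarities agree largely by construction. Before choosing a packing model, check t by atomic force microscopy at about 100 pN or from a step between identically charged stacked sheets.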